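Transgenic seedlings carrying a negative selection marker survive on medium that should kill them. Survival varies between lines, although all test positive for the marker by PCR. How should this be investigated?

Check expression first, because silencing or position effects are the likeliest explanation, and PCR only shows that a fragment is present. Run RT-qPCR on surviving and well-killed lines, with a no-RT control. If expression is low, switch to single-copy lines that stay sensitive over two generations.

Meanwhile, genotype individual survivors, since a hemizygous single-locus parent gives about 25% marker-free seedlings on selfing. Use homozygous seed if that explains it. For true carriers, sequence the whole cassette to detect truncation or rearrangement, and choose another line if it is damaged.

If the marker is intact and expressed, titrate fresh selective agent on sparsely sown plates, with wild type and a known sensitive line. Should escapes persist, screen 10 to 20 new transformants, ideally using a promoter less prone to silencing than 35S.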